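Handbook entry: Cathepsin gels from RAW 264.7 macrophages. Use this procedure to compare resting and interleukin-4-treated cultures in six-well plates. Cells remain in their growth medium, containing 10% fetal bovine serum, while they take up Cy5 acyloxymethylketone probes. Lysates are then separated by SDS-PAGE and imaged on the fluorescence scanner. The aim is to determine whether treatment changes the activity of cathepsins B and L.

1. Pretreat for one hour with 50 µM JPM-OEt or 0.1% DMSO. This tests whether signal depends on protease activity.
2. Add 1 µM active GB123 or amide control GB125 for four hours under each pretreatment. The amide tests dependence on the warhead. Include vehicle alone, which should be blank.
3. Scan the full gel, expecting a strong band near 66 kDa with both probes, even after inhibitor. They label serum albumin without the warhead, and SDS does not remove the signal. This band alone does not indicate contaminated reagents.
4. Score bands at roughly 24–35 kDa only when the inhibitor suppresses them and GB125 leaves them unlabeled, because surviving electrophoresis does not prove reaction. Investigate any amide labeling there.
5. Integrate those bands individually. Albumin inflates lane totals and makes inhibition look weaker.
6. If background interferes, try quenched GB119. It gives only faint albumin signal, but it may miss cathepsin B.
7. Record the amide pattern for each new cell line or probe, since the supporting evidence is qualitative and limited to this probe family.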